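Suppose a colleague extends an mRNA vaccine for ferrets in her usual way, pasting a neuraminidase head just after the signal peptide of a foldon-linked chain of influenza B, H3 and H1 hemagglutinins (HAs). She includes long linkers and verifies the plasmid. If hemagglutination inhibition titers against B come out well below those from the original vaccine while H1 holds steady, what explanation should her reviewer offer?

The reviewer should suspect antigen order. In mice, an antigen placed ahead of B HA in such chains can lower B titers, and sometimes those of its neighbor, despite foldons and long linkers. B HA may need a free N-terminus, or the partner may mask the heads or disturb assembly, but the cause is unsettled. With ferrets and neuraminidase, an order effect needs confirming. She should restore B HA to the front, move neuraminidase to the C-terminus or a second mRNA, and retest all four responses alongside both earlier versions.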